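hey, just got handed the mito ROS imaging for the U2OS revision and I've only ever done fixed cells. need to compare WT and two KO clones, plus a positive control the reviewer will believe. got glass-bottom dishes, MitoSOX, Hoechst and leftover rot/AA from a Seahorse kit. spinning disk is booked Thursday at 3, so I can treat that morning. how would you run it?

I'd image all three lines live, with antimycin A alone as the positive control, added at the microscope. Skip the morning treatment, because hours of inhibition can depolarize mitochondria and reduce MitoSOX uptake. Borrow antimycin if you can, since the rotenone in the Seahorse mix cuts the electron supply that antimycin needs to make superoxide. Otherwise, try the mix at 0.5 to 1 µM, preferably from an unopened tube, and expect a smaller rise.

- On Tuesday, plate for 60 to 70% confluence on Thursday, roughly 100,000 cells per 35 mm dish. Make two dishes per line, plus an unstained dish and two WT spares.
- On Thursday, have the stage at 37 °C by 2:30, and dissolve a fresh 50 µg MitoSOX vial in 13 µL DMSO for 5 mM.
- Stain with 1 µM MitoSOX and 1 µg/mL Hoechst in warm HBSS with calcium and magnesium for 15 to 20 minutes in the dark. Wash twice into phenol red-free medium, with HEPES if there's no CO2. Stagger dishes so each waits equally long.
- Set exposure on an antimycin-treated spare, avoiding saturation, then lock the settings. Use 514 or 488 nm excitation with red emission if available, or otherwise 561 nm.
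- Take about ten fields per dish, add 10 µM antimycin or matched vehicle, and image again after 20 to 30 minutes. Focus in brightfield, keep laser power low and capture Hoechst last, because light itself raises the signal.

You should see a mitochondrial network. Bright nuclei in untreated cells usually mean too much dye, so halve it. If you can borrow TMRM, run separate dishes at 20 nM, since the reviewer may ask whether the clones simply load differently.

If the positive control is weak, next time try four hours of the mix in glucose-free medium, since glucose can mask the response in glycolytic cells. This may not hold in U2OS, so compare vehicle and mix with and without glucose, and check that the cells survive.

Measure background-subtracted intensity per cell, excluding nuclei, and keep the clones separate. Book two more sessions now, as your n will be independent days.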